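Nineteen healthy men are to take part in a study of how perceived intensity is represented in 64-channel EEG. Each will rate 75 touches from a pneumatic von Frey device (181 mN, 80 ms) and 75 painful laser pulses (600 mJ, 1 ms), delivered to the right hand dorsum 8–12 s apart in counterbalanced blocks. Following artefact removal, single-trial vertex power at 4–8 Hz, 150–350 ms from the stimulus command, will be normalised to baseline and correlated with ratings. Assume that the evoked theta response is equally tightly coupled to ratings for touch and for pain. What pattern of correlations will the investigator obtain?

A fixed window assumes that the response arrives at a predictable time after the trigger and lasts long enough to be captured. Your 150–350 ms window suits laser stimulation of the hand, where skin heating and Aδ conduction put the vertex negativity at roughly 200 ms and the positivity at roughly 300–350 ms. The question is whether pneumatic touch shares those properties.

Touch travels in faster Aβ fibres, so its vertex complex falls roughly 120–250 ms after skin contact. Because you time from the command, valve opening and filament travel add a delay, probably some tens of milliseconds. That moves the touch response later, towards the laser response, so the two offsets partly cancel. Power at 4–8 Hz is also temporally coarse: one cycle lasts 125–250 ms, and the estimate spreads each burst over a few hundred milliseconds. To lose the touch response, you would need a device delay of roughly 200 ms or more, or very large jitter, which is unlikely for a device delivering 80 ms pulses. Recording contact time once would document the delay. Capturing somewhat different portions of each burst would mainly rescale power, which matters little for a correlation.

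The method also relies on ratings varying between trials. With fixed stimuli, touch ratings might span a narrower range, and the touch response may be smaller relative to background EEG. This could weaken its correlation somewhat, but variation in attention and skin site should supply variance in both conditions, and about 1,400 trials per modality before rejection gives good sensitivity.

Given equal coupling, expect positive correlations for both touch and pain, of broadly similar size, with greater vertex theta on trials rated more intense. Within-person coefficients will probably be modest, roughly 0.1–0.3. The shared window should serve both modalities and is unlikely to create a spurious pain-specific effect.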